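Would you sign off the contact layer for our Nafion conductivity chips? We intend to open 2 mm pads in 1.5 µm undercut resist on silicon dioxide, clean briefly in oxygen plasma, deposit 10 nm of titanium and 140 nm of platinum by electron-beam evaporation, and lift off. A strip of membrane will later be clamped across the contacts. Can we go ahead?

Your resist is ten times the finished film, and that margin is meaningful only if the coating is never much thicker on the way there. A coating carried in solvent can flood the pattern, probably favouring a joined-up layer that pulls pads off. Spinning 150 nm of Nafion from dilute dispersion, for instance, corresponds to around 50 µm of liquid, and there I would start with 15–20 µm resist.

Your metals condense from vapour, with no wet stage. The stack never exceeds 150 nm, and directional deposition past an undercut leaves the break you need. Run it as written with the 1.5 µm resist.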